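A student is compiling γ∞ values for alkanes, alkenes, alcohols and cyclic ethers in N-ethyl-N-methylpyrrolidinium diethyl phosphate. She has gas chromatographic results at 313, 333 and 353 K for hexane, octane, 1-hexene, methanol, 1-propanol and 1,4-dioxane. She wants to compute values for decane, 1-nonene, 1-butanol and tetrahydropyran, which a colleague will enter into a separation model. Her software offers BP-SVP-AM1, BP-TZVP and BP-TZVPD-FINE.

Question 1. Which COSMO-RS level should she expect to use for each missing compound?

Answer. For decane and 1-nonene, she should begin with BP-SVP-AM1. Despite being cheapest, it is generally nearest to experiment for hydrocarbons in diethyl phosphates, though it errs downward. BP-TZVP errs further downward. FINE puts alkanes about ten times too high, with long chains suffering most. For butanol and tetrahydropyran she should begin with FINE, the strongest choice for alcohols, ethers and ketones. Upgrading shifts the bias without necessarily shrinking it, probably because the interaction model is the weak link.

Question 2. Experience differs among laboratories. How can she test these choices in her own liquid?

Answer. She should predict her measured compounds at all three levels, each with matching solute and ion files. For BP-SVP-AM1, she optimizes geometries with AM1 and then runs BP/SVP COSMO single points. If cation and anion are separate components, she divides γ∞ by two to obtain the experimental ion-pair basis, first confirming that the software has not done so. A slip here could change the winner.

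Next she computes d = ln(predicted/measured) for every point. Within a family, mean(d) gives the bias, and the smallest √mean(d²) identifies the level to use. Percentage errors would flatter low predictions, which can never miss by more than 100%. Rank correlation would not help, because all three levels can order solutes well while missing their magnitudes.

Question 3. What should she give her colleague?

Answer. She should supply measurements where they exist and each family's best predictions elsewhere. The separation model should be rerun across the remaining bias, since even a good choice can miss by a factor of two. She should also plot predicted and measured ln γ∞ against 1/T, because calculated slopes sometimes point the wrong way. Her selection would need a new benchmark for another anion or parametrization release, and would be only a first guess for an imidazolium salt.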